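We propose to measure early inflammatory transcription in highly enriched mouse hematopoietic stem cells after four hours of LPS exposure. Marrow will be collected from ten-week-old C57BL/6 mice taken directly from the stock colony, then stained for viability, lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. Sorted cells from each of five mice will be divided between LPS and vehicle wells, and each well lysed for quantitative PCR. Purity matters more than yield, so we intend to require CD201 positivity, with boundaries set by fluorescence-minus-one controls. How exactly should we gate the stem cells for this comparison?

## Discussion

My first concern is that inflammation changes these markers. Sca-1 rises, drawing progenitors into the stem cell gate, and activated cells can shed CD201. But these mice are untreated and sorting precedes LPS, so the cells are chosen while their markers still have their usual meaning. Each well is then lysed without regating, so later shedding cannot remove responders from the comparison.

Could the cells alter their own wells? Stimulated stem and progenitor cells secrete cytokines, and a few contaminating myeloid cells could contribute disproportionate inflammatory RNA. Stringent sorting makes contamination small, while sparse cultures and four hours limit secondary signaling. Dividing each mouse's cells equally also matches density, sorting stress and bound antibody between treatments. Requiring CD201 may lose some stem cells, but that suits the preference for purity, and these markers work well in young C57BL/6 mice.

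I am confident the conventional gate is appropriate, so I would go ahead as proposed. I would exclude debris by scatter, select singlets and live cells, and take the lineage-negative population. Within that, I would select c-Kit-high, Sca-1-positive cells, then CD150-positive, CD48-negative cells, and finally those clearly positive for CD201. The fluorescence-minus-one controls, viewed within the corresponding parent gates, set the boundaries. That population should be sorted once per mouse in purity mode and then split between LPS and vehicle.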